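Brightness measurements on purified fluorescent proteins help microscopists choose laser power. They suggest that StayGold monomers need less than mNeonGreen. In young zebrafish embryos, however, these proteins are no brighter, for reasons unknown, and the images come out underexposed.

Biochemists likewise correct for the dimness of an intact RNA probe carrying a dye and a quencher. A correction obtained in solution overcounts that probe in a gel, where it can glow brightly, probably because electrophoresis alters the quencher. Each calibration keeps describing the place where it was made.

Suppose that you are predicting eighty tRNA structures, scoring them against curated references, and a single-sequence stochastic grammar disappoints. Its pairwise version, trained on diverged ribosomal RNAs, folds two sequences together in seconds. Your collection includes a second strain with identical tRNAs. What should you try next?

The handy option would again move a rule outside its calibration, taking its old assumptions along. Diverged relatives correspond to the test tube, and identical partners to the embryo or gel. This model has probably learned to treat conservation as evidence of pairing, so perfectly conserved loops invite false pairs.

No analogy supplies the size of the error, and the evidence rests on one grammar. Expect identical partners to leave sensitivity, the share of real pairs found, unchanged, while the share of predictions that are correct falls by about ten points. Try partners of 55–80% identity instead, and report both scores. Without such partners, keep the single-sequence result.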